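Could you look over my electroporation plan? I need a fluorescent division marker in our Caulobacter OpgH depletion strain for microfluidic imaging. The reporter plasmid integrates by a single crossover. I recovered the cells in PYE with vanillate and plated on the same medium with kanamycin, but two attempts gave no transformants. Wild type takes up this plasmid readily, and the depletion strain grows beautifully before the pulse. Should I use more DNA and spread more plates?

Empty plates like these can arise when cells that manage steady growth cannot survive transformation and selection in the same medium. OpgH depletion strains can look entirely healthy in induced PYE, yet their derivatives need to be built in M2G minimal medium. The suspected cause is that PYE's low osmolarity strains an envelope with altered glucan synthesis. If so, extra DNA will do little.

Switch the medium before scaling up.

1. Grow the recipient at 30°C in M2G with 0.5 mM vanillate, and prepare competent cells from that culture.
2. After the pulse, recover them in M2G with vanillate.
3. Select on M2G agar with vanillate and kanamycin, expecting to wait three to five days.
4. Restreak on that same agar, and verify integration by PCR.
5. Check fluorescence, and spot dilutions with and without inducer to confirm that the strain still depends on it.

The verified reporter strain can go back into PYE with vanillate, but any further construct means returning to M2G. Support for this practice is qualitative, so carry a PYE aliquot alongside if you want your own check.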